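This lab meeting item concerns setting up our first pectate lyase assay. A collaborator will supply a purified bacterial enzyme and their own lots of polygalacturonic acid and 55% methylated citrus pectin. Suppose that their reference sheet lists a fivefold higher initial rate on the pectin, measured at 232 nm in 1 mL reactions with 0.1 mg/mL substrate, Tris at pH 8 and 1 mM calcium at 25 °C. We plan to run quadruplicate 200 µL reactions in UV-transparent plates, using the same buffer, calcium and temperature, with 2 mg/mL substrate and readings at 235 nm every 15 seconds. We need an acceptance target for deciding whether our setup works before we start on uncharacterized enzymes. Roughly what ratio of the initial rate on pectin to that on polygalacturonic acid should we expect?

It is tempting to expect fivefold, since the enzyme, substrate lots, buffer and temperature match. Moving to 235 nm barely matters on this broad absorption band, and path length cancels in the ratio.

Substrate concentration does not cancel, and yours is 2/0.1 = 20 times higher. Well below saturation, the ratio reflects Vmax/Km, whereas near saturation it reflects Vmax. Assume equal Vmax and Km values of 0.02 mg/mL for pectin and 0.5 for polygalacturonic acid. The reference ratio is then (0.5 + 0.1)/(0.02 + 0.1) = 5, but yours would be 2.5/2.02, or about 1.2. If instead the Km values are equal and Vmax differs fivefold, the ratio stays at five. The sheet cannot distinguish these cases.

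Calcium may not carry over either. At about 176 g/mol per residue, 2 mg/mL polygalacturonic acid contains 2000/176, or roughly 11 mM, carboxylates, against 100/176, or 0.6 mM, in the reference. At two carboxylates per ion, 1 mM calcium goes from exceeding the binding capacity to falling well short of it. The acid binds calcium more strongly than the pectin does, so calcium depletion or aggregation could selectively slow that reaction and push the ratio upward.

No ratio can therefore be reliably predicted at 2 mg/mL, and missing five would not show that your setup was faulty.

Run the acceptance test at 0.1 mg/mL instead. Signal should suffice: assuming a 0.5 cm path and an extinction coefficient near 5 per mM per cm, 0.02 mM product gives 5 × 0.5 × 0.02 = 0.05 absorbance, from cleaving only a few percent of the bonds. Adjust the enzyme so that both slopes are linear and measurable, and compare rates per amount of enzyme. Under those conditions I am fairly confident you will see about fivefold, with roughly four to six as a provisional acceptance range.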